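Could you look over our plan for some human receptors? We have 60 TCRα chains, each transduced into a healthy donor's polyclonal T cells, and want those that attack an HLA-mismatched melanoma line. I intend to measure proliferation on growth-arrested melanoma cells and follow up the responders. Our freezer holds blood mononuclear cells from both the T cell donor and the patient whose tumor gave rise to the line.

Proliferation and killing are separate responses, and a tumor can trigger the second without measurably triggering the first. In mouse screens, relying on growth against tumor alone can cost around half the killers. The evidence is slim, and the fraction in human cells may differ.

Use the patient's blood cells as you would MHC-matched splenocytes in mice, since they supply the patient's HLA on professional antigen-presenting cells.

First, test every chain against arrested melanoma and, separately, arrested patient mononuclear cells. Include donor mononuclear cells and responders alone as backgrounds. Read triplicates at 72 hours and repeat the experiment.

Next, identify responses significantly above those backgrounds and above untransduced and vector-only cells on the same stimulator. Merge the two hit lists, so that one pass is sufficient.

Finally, culture candidates with untreated fluorescent melanoma at 2:1 for 24 hours and measure the fraction of targets taking up propidium iodide. Retain chains that beat control T cells while sparing donor-derived targets. Blood cells cannot reveal melanoma-specific antigens unless supplied with them, so put some chains that failed both screens through this test too.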